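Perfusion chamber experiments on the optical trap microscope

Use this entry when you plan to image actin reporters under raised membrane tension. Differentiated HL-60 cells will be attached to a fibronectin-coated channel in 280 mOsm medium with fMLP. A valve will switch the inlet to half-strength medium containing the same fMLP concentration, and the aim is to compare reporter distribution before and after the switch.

1. Prepare 280, 140 and 70 mOsm reservoirs with equal fMLP. In these cells, 140 can leave polarity intact without detectably raising tether force, whereas 70 raises force and abolishes polarity.
2. Pull tethers with a trapped bead before, just after and five minutes after each switch, with flow paused. Labs disagree on the dose response, so you need your own readings.
3. Compare with the 280 mOsm switch, which controls for perfusion.
4. Image at 140 if it raises force. If only 70 does, test intermediate doses and use the mildest that works.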